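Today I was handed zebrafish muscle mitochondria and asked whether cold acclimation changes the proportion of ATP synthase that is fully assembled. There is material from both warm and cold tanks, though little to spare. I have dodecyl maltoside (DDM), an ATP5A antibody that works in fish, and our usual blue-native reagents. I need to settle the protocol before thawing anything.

My readout depends on F1 staying attached to Fo, and Coomassie G-250 can itself part them. Merely noting that caveat would leave me unable to interpret an F1 band, as would varying detergents while keeping the dye. I will therefore begin with high-resolution clear-native PAGE, omitting Coomassie throughout and putting 0.05% sodium deoxycholate plus 0.02% DDM in the cathode buffer. I will estimate assembly as holoenzyme signal over total lane ATP5A. The evidence is qualitative and fish may differ, so I will also check one extract by blue-native PAGE.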